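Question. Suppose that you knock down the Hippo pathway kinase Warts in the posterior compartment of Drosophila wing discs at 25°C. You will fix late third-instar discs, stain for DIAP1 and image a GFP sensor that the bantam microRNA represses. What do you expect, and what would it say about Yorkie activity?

Model answer. A regulator is being judged by its downstream products. That can mislead when the treatment has a separate route to those products, since they then change while the regulator stays as it was.

TOR hyperactivation appears to be such a treatment. It lowers both DIAP1 and bantam activity with no detectable loss of Yorkie activity, so transcriptional reporters and enhancer occupancy are needed. TOR inhibition misleads differently, sending Yorkie into pouch nuclei while its output falls.

Here, however, the target is Warts, which restrains Yorkie by phosphorylating it. Both readouts remain useful when the Hippo pathway is manipulated directly. I expect stronger posterior DIAP1 staining and a dimmer sensor, meaning more bantam. I would compare each with the anterior compartment of the same disc and report increased Yorkie activity.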